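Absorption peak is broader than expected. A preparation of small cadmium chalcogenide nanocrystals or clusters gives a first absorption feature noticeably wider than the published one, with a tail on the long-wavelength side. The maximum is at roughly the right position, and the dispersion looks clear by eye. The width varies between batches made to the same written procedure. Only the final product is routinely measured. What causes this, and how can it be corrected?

The likeliest cause is a population of larger particles, formed by uneven growth or by fusion during purification. To find out when, compare spectra of reaction aliquots, the quenched mixture, each wash and the stored product.

If the crude peak is already broad, standardize injection speed, internal temperature and precursor dryness, and quench earlier. If it broadens during workup, ligands are probably being stripped, so wash only twice, replace alcohols with methyl acetate, and avoid hard drying. If oleate-capped CdS magic-size clusters still form dots, try synthesizing with phenylacetate, which can withstand washing better. Results vary, so recheck the spectra. If it broadens on standing, store it cold, dark and under nitrogen, though cold can switch those clusters' isomer.

A tail that disappears after 0.2 µm filtration points to aggregates, which can scatter even in dispersions that look clear. To rescue a broad batch, add antisolvent until just cloudy, spin out the largest particles and keep the supernatant.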